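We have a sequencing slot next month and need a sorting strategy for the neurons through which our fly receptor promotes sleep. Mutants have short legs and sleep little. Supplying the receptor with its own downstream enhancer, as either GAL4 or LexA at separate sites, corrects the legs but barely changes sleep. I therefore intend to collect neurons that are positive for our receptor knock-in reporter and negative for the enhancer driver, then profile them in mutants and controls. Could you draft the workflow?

Sorting on that basis could discard the very neurons you want. The gate assumes that failed sleep rescue excludes the enhancer-positive cells. However, an enhancer copied from the gene under study can itself impair a behavior while allowing anatomy to recover, and both of your drivers carry the same copy. Settle this before committing the samples.

1. Record sleep now in receptor-normal flies carrying each driver and no effector. Match the copy number to the rescues, and run driver-free flies of the same background alongside. This result decides the design, and normal legs cannot substitute for it.

2. Include rescued mutants in that run. If the drivers alone shorten sleep, poor rescue gives no basis for your gate. A defect with both activators implicates the fragment, especially if another enhancer in the same vector and site is harmless.

3. In that event, find a sparse driver from another locus that overlaps the neurons you meant to discard. Check the overlap against your knock-in reporter, and verify that the driver alone leaves sleep intact.

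4. Repeat the rescue with the same receptor transgene, and perform knockdown, in flies free of the downstream enhancer constructs. If sleep is fully restored by one and reduced by the other, sort cells positive for both the new driver and the knock-in reporter.

5. Keep an interfering fragment out of the sequenced flies, even as a negative marker or a GAL80 subtraction. Otherwise your controls would have a sleep defect too. You cannot treat the effect as a simple drop in native receptor expression, because its mechanism is unknown.

6. If both drivers alone sleep normally, your proposed population is a fair candidate. Confirm it by rescue before sorting, since timing, dose, isoform or background could also explain the failure.

This kind of interference rests on little evidence and may be uncommon, but a sleep run costs far less than sequencing the wrong cells.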